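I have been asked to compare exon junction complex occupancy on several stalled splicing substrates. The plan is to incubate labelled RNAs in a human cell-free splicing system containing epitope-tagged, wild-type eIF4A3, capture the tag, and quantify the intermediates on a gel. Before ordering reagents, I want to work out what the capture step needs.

My difficulty is that a gentle pulldown counts two things. It recovers deposited complexes, but eIF4A3 also brings down stalled RNA with no deposition site, probably through contacts with spliceosomal proteins. I could end up assigning high occupancy to an RNA carrying no complex.

So the essential purchase is Empigen BB. At 1%, present during binding and each wash, it removes the looser signal and leaves the deposited core on the RNA. Even Y14, which is attached by way of eIF4A3, still pulls down spliced mRNA. I don't need the UV box, since crosslinking barely changes the outcome.

The bait has to be there while splicing happens. I also want tag-only extract and a matching stalled RNA with a 15-nucleotide first exon, to check that RNA without the site drops to background with my substrates.

Stalling mutations can reduce the first step, so I will subtract background and express each band relative to its own input. I will compare occupancy using the uncrosslinked Empigen samples.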